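When a test demands everything that typical positives show, unusual positives fail. Familiar yeast amyloids, for example, are protein aggregates that fall apart when boiled in detergent. Make that a condition of identification, and you reject the most resistant amyloids, which partly survive.

Similarly, a mutation restoring maize pollen fertility is expected in every fertile descendant. Enforce that expectation, and one plant rescued by a new mutation elsewhere disqualifies the correct gene. In both cases, the error stays hidden until the rejects are tested another way.

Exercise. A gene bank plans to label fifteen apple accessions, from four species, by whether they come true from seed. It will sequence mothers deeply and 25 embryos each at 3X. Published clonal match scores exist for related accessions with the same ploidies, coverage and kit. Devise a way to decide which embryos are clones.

Solution. The published scores describe typical clones, and making them compulsory would exclude any atypical kind. A high match is the expected trait here, like collapse on boiling or presence in every descendant. An accession whose clones lack it would be wrongly catalogued as sexual. Forgiving an occasional exception, which suits maize, cannot rescue an entire family.

Some apple genotypes mismatch even their own DNA enough to imitate outcrossing, however closely ploidy and processing are matched. Their homozygous cutoff may need to be over ten points lower, but the evidence is thin and the cause unknown, so measure each baseline. Run one to three 3X replicates per mother with her embryos, plus known clones and sexual controls. Plot scores by mother, separate any low group, and fit fifth-percentile cutoffs for homozygous and heterozygous sites. Call embryos passing both probable clones, and check unusual families by flow cytometry.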